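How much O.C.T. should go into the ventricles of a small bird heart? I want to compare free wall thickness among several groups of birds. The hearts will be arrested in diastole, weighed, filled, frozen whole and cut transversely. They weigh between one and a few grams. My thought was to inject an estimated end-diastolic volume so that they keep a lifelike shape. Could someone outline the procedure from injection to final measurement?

Use about a third of what you were planning, which comes to half a predicted stroke volume per ventricle. Even one full stroke volume can rupture the right ventricular wall during freezing. The likely reason is that the watery medium expands just as the thin wall freezes and stops stretching, so a heart can look perfect after injection and still split. You only need enough medium to outline the cavities.

1. Calculate stroke volume in millilitres as 0.175 × M^1.05, where M is heart mass in grams.
2. Put half of that into each ventricle. A 2 g heart takes about 0.18 mL per side, and a 5 g heart takes about 0.47 mL. Draw off any excess before freezing.
3. Freeze and cut a few spare hearts first, looking for splits in the right free wall and escaped medium. Lower the fraction if walls tear. If cavities collapse, look for leaks before adding more. Then keep one fraction for all groups.
4. Align each heart on its long axis before freezing, since oblique cuts make walls look thicker.
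5. Cut transversely in 500 micrometre steps, taking calibrated photographs directly on the specimen holder.
6. Moving toward the apex, choose the last two consecutive sections that still show the muscular right atrioventricular valve. Average ten measurements spread along each free wall in each section, and leave out torn hearts.
7. Divide thickness by the equivalent diameter, 2 × √(A/π), where A is the section's total area.

The half-volume figure is a working rule for hearts of about your size. Neither the best fraction nor the cause of tearing has been established, so repeat step 3 whenever size, species or freezing method changes. Report your values as standardized comparative thicknesses, which may differ from end-diastolic thicknesses in life.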